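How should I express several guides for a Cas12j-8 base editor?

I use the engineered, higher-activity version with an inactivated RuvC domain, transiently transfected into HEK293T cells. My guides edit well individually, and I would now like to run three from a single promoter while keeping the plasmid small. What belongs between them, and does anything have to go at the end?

Just use direct repeats: U6, three repeat-spacer units, then the terminator. You might expect to need tRNAs, since inactivating RuvC stops Cas12j from processing arrays in a tube. In HEK293T cells, though, plain arrays can edit roughly as well as individual guides, and editing persists without a 3′ HDV ribozyme. The mechanism is unknown and the evidence is narrow, so test yours against a mix of the single-guide plasmids, matching editor and total guide DNA. Consider processing elements only if the array does worse than that mix.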